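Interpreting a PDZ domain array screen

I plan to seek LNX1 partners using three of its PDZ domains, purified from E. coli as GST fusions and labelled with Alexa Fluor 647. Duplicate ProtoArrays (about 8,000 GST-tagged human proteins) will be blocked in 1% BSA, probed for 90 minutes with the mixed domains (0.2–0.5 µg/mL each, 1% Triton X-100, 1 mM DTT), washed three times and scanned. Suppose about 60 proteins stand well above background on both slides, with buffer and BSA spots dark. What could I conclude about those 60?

You could conclude that those 60 proteins are reproducible candidates for direct binding, in vitro, to at least one of the three LNX1 PDZ domains.

Since GST dimerises, it is natural to ask whether the probes are simply pairing with the tags on the array. However, all of the roughly 8,000 printed proteins carry that tag. Pairing through GST would light up spots broadly, roughly in proportion to the protein printed, whereas your signal stands out on fewer than 1%. The thousands of GST-tagged proteins that stay at background are effectively your tag control. GST also forms stable dimers, so the probes arrive already paired, with little opportunity to swap partners at these low concentrations in 90 minutes. Tag pairing is therefore a poor explanation for the list.

Agreement between slides argues against scratches and stray deposits, while the dark buffer and BSA spots, together with the blocking and detergent, argue against general stickiness.

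Because the domains were mixed, the screen does not assign each hit to a domain, and brightness is not a measure of affinity. Rank the hits, inspect their C-termini for PDZ-binding motifs, and test the best against each domain separately. Loss of binding after deleting the last few residues would identify a conventional PDZ interaction, and co-immunoprecipitation with full-length LNX1 would show which candidates also associate with it in cells.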